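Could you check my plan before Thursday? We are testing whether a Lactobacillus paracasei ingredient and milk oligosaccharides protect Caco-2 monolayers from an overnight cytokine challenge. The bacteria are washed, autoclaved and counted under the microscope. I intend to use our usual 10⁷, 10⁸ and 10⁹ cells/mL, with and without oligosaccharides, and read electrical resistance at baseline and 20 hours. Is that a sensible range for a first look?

Yes, keep your range. Starting near 10⁵ cfu/mL matters when live lactobacilli multiply on oligosaccharides overnight, because their joint protection can peak at a low inoculum and vanish above 10⁷. Your bacteria are autoclaved, so the amount you add is the amount the monolayer gets, and an ordinary dose-response experiment is appropriate. Run your three doses with and without oligosaccharides, alongside untreated, cytokine-only and cytokine-plus-oligosaccharide wells. Divide each final resistance by its baseline and compare treatments with the cytokine-only wells. Killed cells may not protect at all, which this design will show.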